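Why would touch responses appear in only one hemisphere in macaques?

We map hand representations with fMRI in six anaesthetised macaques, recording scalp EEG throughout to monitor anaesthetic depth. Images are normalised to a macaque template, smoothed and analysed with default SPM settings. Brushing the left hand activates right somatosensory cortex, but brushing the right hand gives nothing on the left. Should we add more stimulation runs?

Find out whether left somatosensory cortex entered the analysis before scanning again. EEG hardware can reduce nearby image intensity, and SPM requires a voxel to exceed 80% of the global mean in every volume of every animal. Extra runs cannot fill a hole made this way.

Display each animal's mask and the group mask over the template, and measure how much of each hand area survives. Then look for dim patches in the mean functional images, especially under the wires.

Where omitted cortex still has signal, call each animal's normalised, smoothed mean M and the average across animals G. Multiply all its smoothed volumes by G / M, guarding against tiny values of M, then rerun the individual and group models. Identical wiring may dim all six alike, which this cannot fix. If gaps persist, use a lower intensity cutoff with an explicit macaque brain mask.

The rescaling has little validation even in humans, so confirm coverage and check whether responses track regional attenuation, 1 − M / G. Finding no relationship in six animals offers little reassurance. Temporal signal-to-noise ratio will not improve, so compare it across hemispheres before comparing responses, and call unusable cortex not assessable.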